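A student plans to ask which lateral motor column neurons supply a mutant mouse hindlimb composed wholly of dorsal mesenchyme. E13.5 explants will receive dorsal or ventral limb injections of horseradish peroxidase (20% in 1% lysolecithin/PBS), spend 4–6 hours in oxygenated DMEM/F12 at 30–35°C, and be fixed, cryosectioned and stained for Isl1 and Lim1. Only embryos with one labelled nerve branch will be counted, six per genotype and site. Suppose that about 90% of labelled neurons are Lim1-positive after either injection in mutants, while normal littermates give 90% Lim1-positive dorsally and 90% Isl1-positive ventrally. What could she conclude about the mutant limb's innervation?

The telling detail is that a ventral injection labels Lim1-positive neurons in the mutant. Lim1 marks the lateral division of the column, which normally supplies dorsal limb, whereas Isl1 marks the medial division, which supplies ventral limb. Tracer leaking from the ventral site into the dorsal nerve could therefore mimic a change in innervation.

Leakage cannot reasonably explain this result, however. Only embryos with one labelled branch are counted, and the same procedure separates the two divisions cleanly in littermates, with only about 10% of cells falling outside the expected class. Moreover, if the mutant ventral branch still carried its usual medial axons, injecting it would fill many Isl1-positive neurons even with some spread. A shift from roughly 10% to 90% Lim1-positive cells, across six embryos per group, is far beyond that background.

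She can conclude that both nerve branches of the mutant hindlimb are supplied predominantly by lateral motor column neurons of the lateral division. These axons enter both halves of the limb when both are made of dorsal mesenchyme, and the medial division contributes little to either at E13.5. This fits axons choosing their route by the molecular identity of the mesenchyme, whatever its physical position. Because limb injections label only neurons whose axons reach the injection site, the fate of the missing medial neurons is a separate question, but the limb's innervation has clearly become dorsal in character on both sides.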